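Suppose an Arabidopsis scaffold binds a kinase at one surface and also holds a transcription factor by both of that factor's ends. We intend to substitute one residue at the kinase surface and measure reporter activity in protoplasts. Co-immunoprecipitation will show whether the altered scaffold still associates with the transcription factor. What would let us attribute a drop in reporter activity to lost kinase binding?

Compare your assay's wild-type and mutant scaffolds, at matched inputs, against the whole factor and versions missing each end. A band appears when enough complex survives washing. If either contact suffices, the whole factor can appear with two contacts or one, concealing a loss. Deleting one end makes recovery depend on the other. Only this test can tell you whether your mutant is affected, and wild type must recover every version. If the mutant does too, favor the kinase explanation. If it misses one, consider the reporter result confounded.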